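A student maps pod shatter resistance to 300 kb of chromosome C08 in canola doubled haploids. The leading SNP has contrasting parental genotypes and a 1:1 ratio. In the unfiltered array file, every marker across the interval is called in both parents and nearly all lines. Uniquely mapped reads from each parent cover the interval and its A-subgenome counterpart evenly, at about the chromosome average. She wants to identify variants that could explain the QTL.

She should compare the parental alleles in the usual way.

**Question 1. When would that approach be misleading?**

It would mislead if one parent had lost the C segment, for example through replacement by a second copy of the A homoeologue. A probe might then report A sequence as the other allele and still segregate 1:1. She would be searching for a C allele that was not there.

**Question 2. Which observations settle the matter here?**

A loss would make neighbouring C-specific probes fail together in one parent and the same half of the lines, yet her unfiltered markers call normally. Replacement would also give relative depths near zero for C and two for A. Hers are near one for both, so each parent carries both copies.

**Question 3. What should she do next?**

She should call variants from the existing reads, examine coding and regulatory differences, and confirm promising ones with C-specific PCR and sequencing. Expression in developing pods can help her rank genes for functional tests. No further work on copy presence is needed.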